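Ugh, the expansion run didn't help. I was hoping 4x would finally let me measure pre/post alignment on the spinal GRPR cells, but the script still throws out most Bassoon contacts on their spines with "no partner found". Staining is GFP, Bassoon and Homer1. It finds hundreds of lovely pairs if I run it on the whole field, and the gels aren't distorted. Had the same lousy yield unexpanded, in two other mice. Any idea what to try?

My best bet is the marker. Homer is weak or barely detectable at many excitatory synapses on spinal GRPR cells, even when neighbouring synapses stain well. That fits your lovely whole-field pairs, and expansion wouldn't fix it.

To confirm this and rule out a masking error, pick 30 spine heads using GFP alone, inspect the raw Homer1 channel, and overlay your whole-field detections.

If Homer1 is faint or absent beside bright neighbours, lower intensity and size cutoffs will recover only some synapses. Co-inject Cre-dependent PSD95-tagRFP and GFP AAVs, and pair Bassoon with tagRFP in dendrites expressing both. Check that the tag survives expansion. PSD95 overexpression can alter synapse size and number, so cross-check alignment against endogenous PSD-95 or GluA2. You can try those antibodies on spare unexpanded sections now. They may need pepsin retrieval, which can damage GFP, so pilot that first.

If the pairs are detected but vanish in the cell-restricted run, the mask is probably clipping puncta at the membrane. Pair across the whole field first, then keep pairs whose Homer1 overlaps GFP, allowing about 100 nm in pre-expansion units.

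If each spine already has a good pair plus extra Bassoon nearby, the rejections are probably correct. Those active zones may face neighbouring cells or be inhibitory, which VGAT and gephyrin would reveal. In that case, judge yield per spine and measure the pairs you have.

Whenever you loosen a cutoff, rerun with Homer1 rotated 90 degrees to check that you aren't just gaining chance pairs.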